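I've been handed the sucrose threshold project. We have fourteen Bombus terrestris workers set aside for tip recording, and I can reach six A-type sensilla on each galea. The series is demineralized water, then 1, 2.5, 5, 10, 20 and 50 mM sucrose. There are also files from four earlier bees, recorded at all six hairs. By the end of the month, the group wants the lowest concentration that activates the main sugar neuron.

My biggest decision is which hairs to use. Six per bee would give me more data, but hairs 4–6, counted from the tip, fire more to plain water than hairs 1–3. I can't sort those spikes from the main sugar neuron's, and they may come from that very cell.

Could I subtract each hair's blank? That needs a constant background, and even nonstimulating sugars such as lactose shut water firing down above roughly 10 mM. If sucrose does the same, my subtraction gives:

sucrose count − water count = sugar spikes gained − water spikes lost.

A real response could cancel out, leaving my threshold too high. An additive position term assumes the same constant offset. If I ignore the blank instead, I'll mistake water spikes for detection and may land too low.

So I'll use hairs 1, 2 and 3 in every bee, and leave hairs 4–6 out of the earlier files too.

1. The evidence for this layout is thin, so I'll first try water at all six positions in pilot bees, then run a lactose series to watch any remaining background. I'll fix the positions before viewing sucrose responses.
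2. Each hair gets water and then the sucrose series, with at least three minutes between contacts.
3. I'll count from 0.1 to 1.1 seconds after the contact artifact.
4. Spike shape is unreliable, so I'll sort by timing. Isolated spikes and bursts with 5–10 ms intervals belong to the main neuron. A doublet under 2.5 ms includes another neuron's spike, which I'll remove.
5. Keeping hairs separate, I'll fit `spikes ~ concentration + (1|bee) + (1|bee:hair)`, with concentration as a factor and an error distribution chosen from residual checks.
6. I'll report the lowest concentration significantly above water after multiplicity correction, along with the step below it.

That number will describe these hairs. The bee's behavioral limit could differ.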